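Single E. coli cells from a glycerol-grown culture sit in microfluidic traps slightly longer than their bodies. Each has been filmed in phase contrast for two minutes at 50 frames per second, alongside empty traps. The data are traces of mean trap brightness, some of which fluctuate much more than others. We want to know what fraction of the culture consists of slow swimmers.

Suppose a confined cell alternates between a slow state with fluctuation amplitude a and a vigorous state with amplitude b, spending a fraction q of the recording slow. If mean brightness is similar in both, its overall amplitude S satisfies

S² ≈ qa² + (1 − q)b².

A capable swimmer caught in a long lull thus scores near a. Long spells can produce two reproducible peaks even among identical cells, so the lower peak's weight can overstate the slow population.

We therefore need q for each cell. Resolve the states with M(t) = SD(sliding 5-second window)/SD(empty trap), where SD is the standard deviation. Pool the values, weighting cells equally. If they are bimodal, fit two Gaussians. Then q is the share of a cell's windows below their weighted crossing.

Averaging q gives time spent slow. Counting cells with q near one gives the persistently slow fraction. Try the untested cutoffs q > 0.9 for persistently slow and q < 0.1 for persistently fast, and report the rest as switching.

Finally, a spell can outlast the video. Recompute on truncated traces, and if the fraction is still declining at two minutes, call it an upper bound and record longer.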